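In clone R9 of the water flea Daphnia pulex, age-matched broods late in the first juvenile instar (the interval between molts) split into two groups by overall gene expression. At that age, the groups differ more than broods exposed to a predator's chemical cue differ from controls. Treatments can fall unevenly across these groups, so matching by age alone risks mistaking a group difference for a response to the cue.

One group has lower levels of two markers that rise before molting, chitin synthase 1 (kkv) and neverland1 (nvd1). The likely explanation is that this group lags in the molt cycle. Controls can fall in either group, so the cue alone doesn't explain the split. Whether the cue delays molting isn't established.

The split occurs about 42 hours after the embryonic eyes appear. It is not seen in embryos at 18 hours or in recently molted juveniles at 30 and 56 hours. Check for it when sampling late in other instars, or in other clones or related species.

To check, sequence each brood separately, since pooling hides differences between broods. Make a principal component plot of the 500 most variable genes, and color it by kkv, nvd1 and treatment. Then act on what you see at each age.

1. If marker levels are similar across broods, analyze as usual. A cluster alone doesn't justify exclusion. At 56 hours, R9 broods given a synthetic cue cluster apart from controls, so dropping that cluster would discard their response.

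2. If the markers track a split or gradient and their levels overlap between treatments, the following recipe is workable, though not known to beat an uncorrected analysis. Where groups are distinct, compare treatments within a group that has replicates of each, accepting some loss of power. Score each brood by the first principal component of the two markers' variance-stabilized counts. If you sampled several stages, regress the score on stage and keep the residuals. Within each stage, compare the count models `~ score + treatment` and `~ score` with a likelihood-ratio test. Report the uncorrected results too, because exclusion and adjustment can remove real cue effects.

3. If marker levels separate completely by treatment, the counts cannot distinguish altered timing from a direct response. Before correcting anything, first try timing the molts of spare treated and control broods.

If you want the cue's total effect at a fixed age, including any change in timing, compare all randomized broods without adjustment.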